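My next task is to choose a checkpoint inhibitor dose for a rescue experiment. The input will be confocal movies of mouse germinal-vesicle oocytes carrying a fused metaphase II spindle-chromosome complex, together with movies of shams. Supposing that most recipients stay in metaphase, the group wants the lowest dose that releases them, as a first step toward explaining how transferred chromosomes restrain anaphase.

A quick dose recommendation would send us after the mechanism of a block that the transfer alone doesn't cause. These recipients mostly fail at anaphase entry while being filmed, and that failure goes away without imaging. Sham movies can't tell me how either group behaves off the stage.

Before any titration, I need reporter-injected recipients and shams matured in the incubator, with polar bodies counted when their filmed siblings finish. Only a deficit between those unfilmed groups gives me a transfer effect to rescue. I'll schedule that comparison first and hold the inhibitor order.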